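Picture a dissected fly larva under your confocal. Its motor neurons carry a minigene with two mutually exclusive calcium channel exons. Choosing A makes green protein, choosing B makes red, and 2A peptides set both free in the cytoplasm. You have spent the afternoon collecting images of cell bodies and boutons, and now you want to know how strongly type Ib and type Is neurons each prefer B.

One neuron can give two different ratios, even with diffusible fluorophores. Expect boutons to favor the dominant exon more, although this rests on one gene and the cause is unknown. So compare boutons with boutons and somata with somata. Then trade the colors and image again. In each compartment, take the geometric mean of the two constructs' B-signal/A-signal ratios, which cancels unequal detection. Now ask what the boutons are enriched for. If it is the same exon both times, the shift is exon-linked. If it is the same color, suspect the fluorophores.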